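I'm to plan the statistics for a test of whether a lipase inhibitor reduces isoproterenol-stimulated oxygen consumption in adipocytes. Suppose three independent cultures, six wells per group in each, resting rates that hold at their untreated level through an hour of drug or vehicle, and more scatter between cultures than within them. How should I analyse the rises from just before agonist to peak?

My zero is taken after treatment, and a zero that treatment moves would bias every replicate alike. Thapsigargin can do this to adipocytes: resting respiration climbs, the peak stays put, and the shortened step passes for inhibition. Only a smaller rise from the pre-drug level would then support dependence.

But that requires the resting rate to move, and mine is the same before and after the inhibitor. Either baseline gives the same answer, so the ordinary increment will do.

I'll subtract each well's last pre-agonist reading from its peak, average the six wells, and compare drug with vehicle as three pairs, reporting a confidence interval.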